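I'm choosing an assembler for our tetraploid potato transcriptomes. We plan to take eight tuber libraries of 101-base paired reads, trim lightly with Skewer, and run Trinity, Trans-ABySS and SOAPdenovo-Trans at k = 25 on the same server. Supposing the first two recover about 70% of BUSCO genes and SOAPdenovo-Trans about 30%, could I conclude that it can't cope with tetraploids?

You would be judging three differently built tools at a single setting of an upstream step. Whenever candidates work best under different conditions, the one farthest from its preferred range looks worse than it is. Sensor chemists meet this with DNA strands that signal binding by changing shape. A good strand can fall silent at the one temperature chosen for screening, probably because temperature alters its starting fold.

Your screening temperature is the light trim. It usually helps Trinity and Trans-ABySS a little, but can roughly halve BUSCO recovery with SOAPdenovo-Trans at k = 25, probably through leftover errors or adapters. That happens in diploids too, so you could be blaming ploidy for a loss caused by read cleaning.

The best trimming depends on the assembler. Give SOAPdenovo-Trans reads corrected with Rcorrector and passed through Trimmomatic, using adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Accept losing nearly a quarter of them. Assemble under both trimming regimes to see how much of the gap closes. Then try the strictly filtered reads at k = 21 and with multiple k-mers, where it can equal or beat Trinity, before you drop it.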